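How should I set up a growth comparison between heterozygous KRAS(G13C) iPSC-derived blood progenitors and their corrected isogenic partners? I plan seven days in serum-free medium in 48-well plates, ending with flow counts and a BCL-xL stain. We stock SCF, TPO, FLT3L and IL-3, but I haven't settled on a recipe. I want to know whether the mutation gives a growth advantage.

Best answer: Whichever recipe you pick, you will be ranking two different things at a single setting. If their needs differ, the one better suited to that setting wins, and the order may change elsewhere. Antibody work has an example: a blocker of the human death protein BAK can seem useless against mouse BAK after pre-incubation on ice, because it binds that version more slowly. Warm the pre-incubation and it works.

Your equivalent of temperature is the cytokine mix. These mutants can cycle and survive better than wild type in SCF plus FLT3L, yet yield fewer cells once IL-3 is included, possibly through signalling stress. Use everything in your freezer and you could decide that the mutation simply impairs growth. Findings differ between labs, so test your own pair.

Sort lineage-negative CD34+CD43+ cells and plate equal numbers in three media: SCF plus FLT3L, those two plus IL-3, and all four. Count viable cells with beads, and see whether IL-3 takes the mutant-to-wild-type ratio below one across independent differentiations. Measure EdU uptake and Annexin V/7-AAD too, keeping dying cells in the death analysis. Don't substitute your BCL-xL stain, which describes survivors and can be high in a losing population.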